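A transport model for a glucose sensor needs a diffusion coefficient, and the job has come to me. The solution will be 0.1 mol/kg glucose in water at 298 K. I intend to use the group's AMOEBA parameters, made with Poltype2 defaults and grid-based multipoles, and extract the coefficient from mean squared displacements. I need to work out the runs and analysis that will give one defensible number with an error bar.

First I should consider whether the parameters suit the question. Poltype2 scales hydroxyl oxygen quadrupoles to 0.7, and I know two circumstances in which that setting needs thought for glucose. One is hydration free energy, which comes out about 4–5 kcal/mol less negative than the familiar reference. That reference is not beyond dispute, but I would use full quadrupoles for such a calculation. The other is concentrated solution, where glucose diffuses too slowly with either setting and full quadrupoles make matters worse. Checking against experiment becomes necessary above 0.5 mol/kg.

I need diffusion alone, at 0.1 mol/kg. Both settings are realistic there, so I have no reason to edit the file. The normal procedure will do.

1. I will put four glucose molecules in about 2,220 waters, which gives the requested molality.

2. I will minimize, then equilibrate at 298 K and 1 atm until the density levels off.

3. I will run several independent trajectories at the average volume, using a gentle thermostat, because strong friction would distort the motion.

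4. I will unwrap the coordinates and calculate the mean squared displacement of each glucose centre of mass, averaging over molecules and time origins.

5. I will fit the linear region, leaving out the earliest times and the noisy tail. The diffusion coefficient is the slope divided by six.

6. I will correct for the periodic cubic box by adding 2.837kT/(6πηL), where k is Boltzmann's constant, T is the temperature, η is the model solution's viscosity and L is the box length.

7. I will estimate the standard error from the independent runs and extend them if it is too large for the sensor model.

I am keeping the default 0.7 and will build the box today.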